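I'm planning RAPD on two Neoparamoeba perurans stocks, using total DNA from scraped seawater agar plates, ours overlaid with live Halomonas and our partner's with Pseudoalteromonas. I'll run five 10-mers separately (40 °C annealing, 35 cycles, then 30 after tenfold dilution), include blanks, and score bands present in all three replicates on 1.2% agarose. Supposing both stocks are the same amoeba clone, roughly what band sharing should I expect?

A single clone should give nearly identical profiles from pure DNA, but your scrapings will also contain a great deal of DNA from the live bacterial overlay. Arbitrary 10-mers amplify bacterial genomes readily, and the bacteria will far outnumber the amoebae. Because Halomonas and Pseudoalteromonas have very different genomes, each will add its own bands and compete with amoebal targets, so even some truly shared bands may disappear.

Your controls won't reveal this. The blanks lack the bacteria, bacterial bands will recur in all three replicates, and the second PCR just reamplifies whatever won the first. Run each bacterium alone to identify its bands, and preferably grow both stocks on the same food strain for several passages, checking for carried-over bacteria. Sequencing loci with amoeba-specific primers would avoid the problem more cleanly.

As planned, expect band sharing well below 100%, possibly with only a few matches, even for the same clone. No reliable percentage can be predicted, and low sharing would not show that the amoebae differ.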